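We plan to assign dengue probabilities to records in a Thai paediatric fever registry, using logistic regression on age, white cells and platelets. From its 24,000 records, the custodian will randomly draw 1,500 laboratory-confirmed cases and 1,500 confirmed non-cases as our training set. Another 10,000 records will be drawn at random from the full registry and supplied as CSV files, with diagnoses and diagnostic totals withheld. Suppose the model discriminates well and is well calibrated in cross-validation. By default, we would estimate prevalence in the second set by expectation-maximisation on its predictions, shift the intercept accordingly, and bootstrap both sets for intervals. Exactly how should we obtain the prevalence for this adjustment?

The training set has a prevalence of one half by design. Random sampling within each diagnosis preserves the distributions of age, white cells and platelets among cases and non-cases, so only the class proportions should differ in the second set. This is the condition that expectation-maximisation requires.

Drift between hospitals or seasons is no objection, because both samples come from the same registry. Weak separation would make the estimate unstable and miscalibration would bias it, but the supposed cross-validation results address both. Selective laboratory testing would matter if many records lacked a confirmed diagnosis. Nothing stated indicates that, although the calculation does assume that confirmed records represent their classes.

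Overlap between the samples might seem to offer a more direct estimate. About 1,250 training records should reappear among the 10,000, but each has the same chance of reappearing, so roughly 625 will be cases and 625 non-cases whatever the prevalence. Matching them reveals nothing useful, and the modest dependence should have little effect on the intervals. With diagnostic totals withheld, there is no count to substitute. Simply averaging the unadjusted predictions would pull the answer towards one half.

The calculation therefore starts with each record's original prediction p and a trial prevalence q of 0.5. The adjusted probability is qp / [qp + (1 − q)(1 − p)]. The mean of these probabilities over all 10,000 records becomes the next q, and the step is repeated, always using the original p, until convergence. The result is the maximum-likelihood mixture proportion given the fitted model. Adding ln[q / (1 − q)] to the intercept completes the adjustment, since the training log odds are zero. For example, q = 0.20 would give a shift of −1.39.

For intervals, each bootstrap replicate resamples training cases and non-cases separately, refits the model, resamples the second set and repeats the iteration. Under this design the risk of material bias is low, and the prevalence should be obtained by expectation-maximisation as planned.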